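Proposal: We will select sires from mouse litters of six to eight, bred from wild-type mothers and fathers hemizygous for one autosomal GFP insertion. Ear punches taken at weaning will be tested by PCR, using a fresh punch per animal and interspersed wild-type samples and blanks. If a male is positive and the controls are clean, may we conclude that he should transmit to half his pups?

Review: Carry-over between samples is the obvious concern, and the fresh punches and controls cover it. A subtler question is whether DNA found in a tissue belongs to that animal, because a marker that travels and persists can make its recipient look like its origin. Marmoset littermates trade blood stem cells, so non-carriers can have PCR-positive skin and even, by an uncertain route, fluorescent sperm. Their status has to come from PCR on sperm and blood-depleted fibroblasts.

That exchange depends on a shared fetal circulation. These are mice, whose fetuses each have their own, so an ear punch reports the pup's genotype. The conclusion is sound. Genotype as proposed, pair the positive males, and expect about half their pups to be carriers.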